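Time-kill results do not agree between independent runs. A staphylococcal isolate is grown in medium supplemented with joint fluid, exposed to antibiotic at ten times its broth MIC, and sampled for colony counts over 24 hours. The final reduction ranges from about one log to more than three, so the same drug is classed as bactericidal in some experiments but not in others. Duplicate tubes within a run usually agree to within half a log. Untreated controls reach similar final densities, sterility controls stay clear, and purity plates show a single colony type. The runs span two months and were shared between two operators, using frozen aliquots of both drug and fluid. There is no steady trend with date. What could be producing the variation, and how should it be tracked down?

My best bet is variable clumping at dosing, since staphylococci rapidly form antibiotic-tolerant aggregates in joint fluid. These can grow from microscopic to visible within hours, which may change killing. Check these in order:

1. Inoculum age, density and time in fluid affect tolerance. Standardise all three, plus shaking, and verify starting counts. Clumping speed varies between setups, so check yours by microscopy and dose at a consistent aggregate size.
2. Fluid aliquots may differ by donor or thaw history. Use one well-mixed pool.
3. Incomplete dispersal or drug carryover exaggerates killing. Harvest whole tubes, wash, and disperse with trypsin before plating.
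4. Drug aliquots may vary. Compare their broth MICs with fresh stock.

First sort existing results by operator, fluid lot and starting count. Then have both operators test one culture with shared reagents, dosing immediately, once microscopic aggregates form, or once clumps are visible, alongside broth controls of matched density. A timing effect only in fluid implicates aggregation, while an operator gap implicates handling. If neither appears, compare fluid aliquots.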